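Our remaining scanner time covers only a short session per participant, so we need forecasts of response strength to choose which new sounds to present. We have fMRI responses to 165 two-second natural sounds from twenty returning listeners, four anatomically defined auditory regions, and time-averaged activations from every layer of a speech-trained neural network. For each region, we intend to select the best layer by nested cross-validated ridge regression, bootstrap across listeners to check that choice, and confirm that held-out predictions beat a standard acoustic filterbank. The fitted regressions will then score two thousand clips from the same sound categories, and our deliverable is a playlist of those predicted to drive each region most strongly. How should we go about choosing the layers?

Choosing the best of many layers can inflate apparent accuracy, since the winner partly benefits from noise. Nested cross-validation deals with this by selecting the layer and ridge penalty on inner folds and scoring them on sounds that played no part in either choice. Having far more features than the 165 sounds invites overfitting, but ridge shrinks poorly constrained directions, and any remaining failure would show in the held-out comparison with the filterbank. The regions are anatomical, so their definition adds no circularity.

Neighbouring layers carry similar information, and the winner may change across bootstrap samples of listeners. That would matter for a claim that a region corresponds to a particular stage of the network. Here the product is a ranking of clips, and layers that predict the same responses about equally well will tend to favour similar sounds. A near tie therefore costs little. Likewise, a layer could win merely because it offers a richer set of features, but better prediction is useful whatever its cause.

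Transfer to the new clips is the next question. A speech-trained network might represent other sounds poorly, and time averaging discards temporal order. However, the candidates come from the same categories as the training sounds, the listeners are returning, and the slow haemodynamic response largely integrates over a two-second clip. Held-out performance is thus a reasonable guide to the intended use.

Taking the highest of two thousand predictions will also select some favourable errors, so measured responses may be less extreme than forecast. Ridge shrinkage tempers this, and as long as predictions track responses, the top clips should still drive each region more strongly on average than an unselected set would.

None of these concerns undermines the playlist, and confidence in the design is high. Go ahead as planned, selecting each region's layer by nested cross-validated ridge regression, checking it with the listener bootstrap and filterbank comparison, and scoring the new clips.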